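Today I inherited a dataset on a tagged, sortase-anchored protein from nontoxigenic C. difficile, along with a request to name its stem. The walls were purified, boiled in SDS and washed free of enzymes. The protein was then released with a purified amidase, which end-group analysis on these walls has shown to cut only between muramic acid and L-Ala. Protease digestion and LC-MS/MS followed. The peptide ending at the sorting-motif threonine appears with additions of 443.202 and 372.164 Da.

Normally I would predict stems from the enzyme's stated specificity, and the weakness of that habit is that the specificity may be a guess from homology, while cells supply hydrolases of their own. With intact C. difficile and CD27L, for instance, anchors can begin at D-Glu, and a 372.164 Da stem probably has its alanine last.

Does that apply here? These walls were stripped of enzymes, and the releasing enzyme's cut was established chemically on the same material. Nothing in the digest should remove L-Ala, so I can use ordinary amidase products as my candidates.

I count 71.0371 Da for each Ala, 129.0426 for Glu and 172.0848 for meso-diaminopimelate (mDAP). That makes the 372.164 Da addition the tripeptide spanning positions 1–3, and the 443.202 Da addition the full tetrapeptide. During routine annotation, I expect losses of 71.037 and 200.080 Da, along with threonine-containing y ions carrying only mDAP. I will report both stems as starting with L-Ala, with stereochemistry taken from known wall chemistry.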